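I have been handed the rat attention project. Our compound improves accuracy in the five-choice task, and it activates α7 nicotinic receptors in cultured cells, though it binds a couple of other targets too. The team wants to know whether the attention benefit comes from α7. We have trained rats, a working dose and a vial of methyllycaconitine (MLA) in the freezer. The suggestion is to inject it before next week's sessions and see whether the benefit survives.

A quick report saying "survives MLA, so independent of α7" could discard the true mechanism. MLA enters the brain poorly. In mice, 10 mg/kg may occupy only about a sixth of brain α7 receptors, and some agonists need less than a fifth to work. That MLA estimate is thin, and laboratories have had mixed results, so I need to check occupancy in our rats.

I will choose the blocker on that measurement, starting with NS-6740, which desensitizes α7 and can approach 98% occupancy in mice. Using about four separate rats per dose, with our behavioral route and timing, I will measure forebrain α7 radioligand binding and subtract nonspecific binding. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding).

Then I will pair a nearly saturating dose with a low, reliable dose of our compound. The blocker must inhibit our compound's α7 currents, spare its other targets, leave baseline performance alone and block a known α7 agonist on our schedule. Only then would a surviving benefit count against α7 channel activation.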